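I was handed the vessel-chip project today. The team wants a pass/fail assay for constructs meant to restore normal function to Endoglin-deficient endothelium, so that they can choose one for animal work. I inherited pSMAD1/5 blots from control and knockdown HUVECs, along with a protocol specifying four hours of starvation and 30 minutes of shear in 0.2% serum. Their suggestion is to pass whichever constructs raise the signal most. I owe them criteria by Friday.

That 0.2% serum catches my eye, because serum is the source of BMP9/10. Multiplying 0.002 by roughly 0.5–15 ng/mL BMP9 gives me 1–30 pg/mL, against half-maximal ALK1 activation near 50 pg/mL. Even 2% would be borderline, while 20% gives 100–3,000 pg/mL.

With that much ligand, I expect no detectable knockdown defect at 30 minutes and excess pSMAD1/5 at 24 hours. A successful construct might therefore need to bring the signal down. I must establish the phenotype in rich medium before scoring anything.

1. I will grow both groups to confluence in M199 containing 20% fetal calf serum, endothelial growth supplement and heparin. Lots differ, so I will see whether extra BMP9 still increases signaling.
2. Most importantly, the main slides and their static controls will stay in that medium without starvation.
3. I will apply 1 and 30 dyn/cm². Long high-shear runs will start at 2.5 for an hour, followed by half an hour each at 5, 10 and 20.
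4. I will lyse separate slides at 30 minutes and 24 hours, backing the blots with ID3 and EDN1 transcripts.
5. Extra slides will spend four hours without serum or supplement before 30 minutes of shear in 0.2% serum. Adding BMP9 to some will test whether ligand explains the serum effect.
6. Parallel long runs will receive medium preincubated for 30 minutes with 50 ng/mL ALK1-Fc. Trapping BMP9/10 should erase the excess.

At 24 hours, my high-shear controls should be aligned, with higher KLF2 and lower pSMAD1/5 than at low shear. In the brief starved runs, high shear should instead give the stronger pSMAD1/5 band.

I will compare groups within each condition and pass constructs that return the rich-medium signal to control levels. The underlying evidence is modest and confined to HUVEC cultures, so the animal work must check the direction again.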